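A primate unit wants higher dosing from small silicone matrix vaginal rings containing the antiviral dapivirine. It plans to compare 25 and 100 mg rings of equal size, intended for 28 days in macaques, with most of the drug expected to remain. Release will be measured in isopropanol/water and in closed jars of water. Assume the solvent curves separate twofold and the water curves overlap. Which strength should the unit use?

**1. Does either bench result give the dose a macaque receives?**

No. Silicone progesterone rings worn by women for roughly 18 days deliver about the same amount across 375–1500 mg, while their solvent release roughly triples. Carrying that over to dapivirine in macaques would be an assumption, but a similar ceiling would erase the expected doubling. The overlapping water curves cannot decide it, since a closed jar can saturate when an animal does not.

**2. What measurement does decide it?**

Have macaques wear a few rings of each strength for 28 days. Extract the rings, confirm that plenty of drug remains, and calculate (100 − mean residue of the strong rings)/(25 − mean residue of the weak rings), with residues in milligrams.

**3. How should the unit act on that ratio?**

Near 2, it can scale by the solvent test within this range and choose 100 mg. Between 1 and 2, it should calibrate each strength against its own worn rings and add a third. Near 1, it should assign each its measured dose and stay with 25 mg.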